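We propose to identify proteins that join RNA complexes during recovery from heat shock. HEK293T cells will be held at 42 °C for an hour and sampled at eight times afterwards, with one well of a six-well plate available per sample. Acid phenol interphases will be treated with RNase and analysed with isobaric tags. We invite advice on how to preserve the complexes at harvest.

The open step sets the yield of an experiment that has very little material per measurement. Wherever purification demands a covalent bond, the effective input is only the portion that acquires one. If that portion is small, modest changes sink into noise.

The conventional choice would be 254 nm UV, which probably bonds only a few of the bound protein molecules. From a single well, weakly represented proteins could go unquantified throughout the series, and the authors would overlook their recruitment.

I recommend specifying 0.1% formaldehyde in PBS for 10 minutes at room temperature, followed by a 5-minute quench in 125 mM glycine. This captures much more protein than UV, yet remains RNase-dependent and excludes abundant non-binders. Do not raise the dose, since purity with stronger fixation is unestablished. Before the full series, check in heated cells that SRSF1 recovery needs RNase and that histone H3 and actin are absent. Describe the hits as RNA-associated, and budget a larger UV preparation to confirm direct binding for the leading few.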